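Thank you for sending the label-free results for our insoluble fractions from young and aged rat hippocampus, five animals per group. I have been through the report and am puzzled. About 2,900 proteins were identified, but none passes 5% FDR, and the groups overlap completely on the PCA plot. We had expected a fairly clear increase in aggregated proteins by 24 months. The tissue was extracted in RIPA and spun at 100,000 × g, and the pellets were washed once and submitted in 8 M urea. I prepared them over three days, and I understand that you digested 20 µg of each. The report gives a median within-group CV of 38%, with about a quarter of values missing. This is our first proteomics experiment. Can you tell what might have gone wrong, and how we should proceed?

My best bet is that preparation variability is hiding any age effect. A 38% CV with five animals per group leaves little power, and 2,900 proteins suggests soluble carryover after the single wash. Digesting 20 µg of each also removes any difference in total insoluble protein, so twice as much pellet of similar composition would look unchanged. A third possibility is that RIPA dissolved the less stable aggregates.

You can separate the first two with existing data. Colour the PCA by preparation day and run order, and check whether abundant soluble proteins such as LDH vary together between samples, indicating uneven washing. If day matters, include it in the model, provided both ages were represented each day. Then calculate total pellet protein per milligram of tissue. Higher yields in aged rats could be the result you expected.

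I would also reanalyse proteins measured in at least four animals per group, without imputation, and separately list those found mainly in one age group. Before more mass spectrometry, blot leftover pellets for ubiquitin and p62, loading equal tissue equivalents. An increase would justify repeating the experiment.

For the repeat, first practise on three aliquots of one homogenate, aiming for CVs below about 20%. Start with equal total protein, treat with Benzonase, and wash twice, resuspending fully and spinning at 100,000 × g for 30 minutes each time. Mark the tubes so you can avoid the nearly invisible pellets. Dissolve them in 5% SDS with sonication for S-Trap or SP3 digestion, since urea can leave aggregates undissolved. Use eight to ten animals per group, balanced across days, keep some input, and record yields. Data-independent acquisition should reduce missing values.

If clean preparations still show nothing, pilot a milder Triton extraction, or sarkosyl if you want amyloid-like aggregates specifically. Changes in normally ageing rats may be modest.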